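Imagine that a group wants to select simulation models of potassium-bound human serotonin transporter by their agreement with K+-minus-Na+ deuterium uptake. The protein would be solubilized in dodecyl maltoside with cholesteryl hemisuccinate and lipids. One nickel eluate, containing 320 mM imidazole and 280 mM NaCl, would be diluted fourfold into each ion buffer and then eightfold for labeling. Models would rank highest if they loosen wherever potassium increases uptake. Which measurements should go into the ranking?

Question 1. Would the proposed difference map be a sound target for the models?

Not as it stands. The eluate contributes 80 mM imidazole and 70 mM NaCl during equilibration, then 10 mM and about 9 mM during labeling. Those amounts match across samples, but their consequences need not. Transporter samples with imidazole exchange more in several regions in K+, whereas Na+ samples are largely indifferent. Residual sodium, handling and imidazole itself could each contribute, with imidazole the strongest candidate. The ranking could thus reward models for motion that potassium does not produce, or penalize them for protection that the preparation hides.

Question 2. Could the group repair the map by omitting certain regions or adding replicates?

No. The affected regions are transmembrane segment 1b (TM1b), part of TM5 with extracellular loop 3, TM10, and TM12 with the C-terminal helix. However, potassium also increases uptake in loop 3 and intracellular TM12 in dialyzed protein. Omitting them would discard real features that a good model should explain. More replicates would only measure the biased value more precisely, and a control confined to Na+ would miss it.

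Question 3. What should the group measure and use?

It should dialyze portions of one batch into the Na+ and K+ buffers, keeping some eluate aside if it wants to assess dilution. For that assessment, each ion needs three samples: diluted eluate, dialyzed protein, and dialyzed protein given pH-matched imidazole at 80 mM, falling to 10 mM on labeling. Each is labeled in triplicate at two or three times, and differences are weighed against replicate error. Within an ion, the first two samples reveal whether preparation matters, and the third reveals whether imidazole explains the discrepancy.

The group should rank its models against only those K+-minus-Na+ differences that hold up in dialyzed protein without added imidazole.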